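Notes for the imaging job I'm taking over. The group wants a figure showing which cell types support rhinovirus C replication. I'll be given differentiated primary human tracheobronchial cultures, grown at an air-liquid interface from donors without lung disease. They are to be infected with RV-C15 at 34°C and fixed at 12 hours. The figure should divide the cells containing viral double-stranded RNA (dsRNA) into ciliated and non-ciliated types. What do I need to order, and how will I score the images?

Above all, I need to assign lineage by nuclear FOXJ1 and record cilia separately. In these cultures, viral dsRNA lies mainly in FOXJ1-positive cells, and only some of them show an apical tuft of acetylated α-tubulin. If I sorted by tufts, I would put ciliated-lineage cells in the non-ciliated column. That picture comes from images rather than cell counts, and labs differ in what they find, so I'll build a check into my scoring.

I'll take infected inserts and matched mocks through these steps together:

1. Fix in 4% paraformaldehyde for 15 minutes, then quench in 25 mM ammonium chloride for 10.
2. Permeabilize in 0.2% Triton-X for 15 minutes and block in 10% serum for 10.
3. Incubate overnight at 4°C with anti-dsRNA J2 (IgG2a, 1:1000) and anti-FOXJ1 2A5 (IgG1, 1:200).
4. Apply isotype-specific secondaries (1:200) for 2 hours.
5. Add A647-conjugated anti-acetylated α-tubulin 6-11B-1 (1:50) as the last antibody, then Hoechst.
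6. Collect confocal stacks at 1 µm steps, using orthogonal views to match each nucleus, dsRNA signal and tuft to its cell.

I must also watch the wording of the legend. Infection might move tubulin away from the apex, or some bare cells might be immature and never have had cilia. FOXJ1 appears before cilia do, so it gives me the lineage in either case, but a missing tuft alone doesn't let me claim viral damage.

For the check, every dsRNA-positive cell gets two entries, one for FOXJ1 and one for a tuft. Many tufted cells without FOXJ1 would mean I need another lineage marker. I expect instead to see mostly FOXJ1-positive cells, some of them bare. With that result, I'll divide the figure's bars by FOXJ1 status and show tuft frequency in a second panel.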